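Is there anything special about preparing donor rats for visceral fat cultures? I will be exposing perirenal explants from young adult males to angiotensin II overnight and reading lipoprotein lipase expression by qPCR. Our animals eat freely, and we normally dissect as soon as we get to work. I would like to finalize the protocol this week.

Keep them fed, but also move dissection to about six hours after lights-on, meaning 13:00 in a room lit from 07:00 to 19:00. Angiotensin II suppresses lipoprotein lipase through phospholipase C β4, which is plentiful in the second half of the light phase. Fat removed at lights-on or mid-dark may show no suppression despite recent feeding, and overnight culture does not reliably rescue it. An early start therefore risks a false negative. Evidence is limited and mid-morning is untested, so pilot lights-on against six hours later in your own colony.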